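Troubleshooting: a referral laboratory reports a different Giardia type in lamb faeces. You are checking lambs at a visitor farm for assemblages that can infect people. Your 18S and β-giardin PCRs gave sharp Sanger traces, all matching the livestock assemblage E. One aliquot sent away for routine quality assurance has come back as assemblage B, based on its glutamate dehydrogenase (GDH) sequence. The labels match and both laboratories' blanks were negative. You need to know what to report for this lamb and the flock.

Likely cause: The lamb carries both assemblages. A PCR can amplify one member of a mixture so preferentially that the other leaves no mark on the trace. The 18S and β-giardin assays can both miss B, so two E results do not outweigh one B. They also do not clear the other lambs.

Remedy:

1. Repeat the unexpected result from a fresh extraction with blanks. Contamination and recombination can also make loci disagree.
2. Keep 18S as the screen because it amplifies readily, and check that your fragment separates the relevant assemblages. Run β-giardin and GDH on every positive lamb, including those with matching results. Expect GDH to fail often, possibly in most samples. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable additions once validated.
3. Write down every assemblage seen at any locus. If B is confirmed, this lamb has a probable E and B mixture.
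4. Assign zoonotic status. Use "yes" for reliable A or B at any locus. Use "no", meaning none detected, only where assays able to reveal both in mixtures succeeded. Otherwise use "undetermined". This step matters most: a lamb with E at both routine loci and no other successful assay is undetermined.
5. Audit the panel. For each assay and assemblage, divide the number of samples it detected by the number detected by any assay, keeping host species separate. This flatters sensitivity, since infections that every assay missed are left out. Mixing E DNA with A or B DNA in known proportions is a more direct test.
6. Give the farm the number of "yes" lambs divided by the number tested, labelled as a minimum, together with the number undetermined.

Limits: The evidence for this pattern is modest and comes from pets, so your mixture controls should guide its use in sheep. Do not borrow correction factors. Your finding that E is present stands, and finding B does not show that any visitor was infected.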